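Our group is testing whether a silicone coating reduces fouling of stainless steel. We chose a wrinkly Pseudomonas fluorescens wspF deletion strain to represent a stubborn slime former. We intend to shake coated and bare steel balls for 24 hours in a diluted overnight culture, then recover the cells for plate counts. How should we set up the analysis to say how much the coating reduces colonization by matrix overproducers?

Build the analysis on separate wrinkly and smooth counts, because your test strain may be a mixture by harvest. Smooth derivatives, probably suppressors spared the expense of excess matrix, can accumulate within one overnight and one assay day. Growth on a surface does not reliably remove them. If the two finishes retain different mixtures, pooled counts will misstate the effect on overproducers.

Prepare at least three independent precultures directly from wrinkly colonies. Disperse each, plate it to establish its starting composition, and divide it between coated and bare balls. Score the recovered colonies against the smooth ancestor grown for the same time. Inspect the suspensions under a microscope, as leftover aggregates make wrinkly cells look scarcer.

Convert each tally to colony-forming units per ball using colonies × dilution factor × recovery volume / plated volume. Your reduction is 1 − (wrinkly units on coated steel / wrinkly units on bare steel). Present it with the totals and the smooth percentages before and after exposure.

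A smooth share of a fifth or more is plausible, but that expectation is weakly supported and may not transfer to steel or your deletion. Your first run will tell you.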